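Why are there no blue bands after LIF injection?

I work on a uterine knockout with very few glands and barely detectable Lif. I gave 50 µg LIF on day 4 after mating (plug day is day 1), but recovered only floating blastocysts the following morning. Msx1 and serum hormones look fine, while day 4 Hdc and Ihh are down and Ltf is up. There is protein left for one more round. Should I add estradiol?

Move the injection instead. Your markers suggest sluggish progesterone priming, so the uterus may become responsive late, and estradiol is unlikely to hurry it. Give 50 µg LIF intraperitoneally at 09:00 on day 5, then check blue bands and COX2 on day 6. Collect vehicle-treated mutants alongside, because some implant unaided. This timing comes from one line, so if possible first confirm that your markers normalize by day 5. If embryos attach but decidua are poor, use induced diapause with daily progesterone, followed by estradiol plus LIF, to test whether longer priming helps.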